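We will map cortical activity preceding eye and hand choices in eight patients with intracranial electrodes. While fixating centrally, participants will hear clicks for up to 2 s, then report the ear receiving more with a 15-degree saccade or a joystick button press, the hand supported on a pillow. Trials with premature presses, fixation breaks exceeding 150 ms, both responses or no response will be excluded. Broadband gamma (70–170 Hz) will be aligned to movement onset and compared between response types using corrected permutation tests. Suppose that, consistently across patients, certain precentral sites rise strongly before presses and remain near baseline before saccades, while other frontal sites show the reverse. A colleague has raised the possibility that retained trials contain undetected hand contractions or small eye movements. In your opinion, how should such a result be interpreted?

Your colleague's concern is plausible, since a hand can tense without closing the switch and small saccades escape a fixation window. Consider what that mixing would do, though. Covert contractions would raise gamma at hand sites on saccade trials, and small eye movements would raise it at eye sites on press trials. Both would shrink the differences you are describing.

As a rough illustration, suppose a press doubles gamma power, and a fifth of saccade trials contain a twitch that evokes a third of that increase. The average rise on saccade trials would be about 7%, against 100% for presses. To erase the contrast, covert movements would have to recruit those sites almost fully on most trials, which your near-baseline responses argue against. Similarly, microsaccades are usually under a degree and occur roughly once or twice a second, including during baseline. They are poorly placed to mimic activity locked to a 15-degree saccade. Steady hand tension could hide in the baseline, but the pillow limits it, and it wouldn't produce a reversal between sites.

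A separate risk is that eye muscles generate a broadband spike at saccade onset, which can reach intracranial contacts, especially near the orbit and temporal pole. It lasts roughly 20 ms, and filtering might spread it some tens of milliseconds earlier. That matters for an anterior contact showing only a brief onset burst, but it can't explain a rise beginning 100 to 200 ms beforehand or the press-selective sites. Timing and bipolar referencing should separate it readily.

I would interpret your result as a real double dissociation, with distinct frontal populations preferentially engaged in preparing and initiating hand and eye responses. Undetected movements would mostly make that selectivity an underestimate. The result doesn't establish absolute exclusivity or show that these sites accumulate the click evidence, which would require relating their activity to the clicks themselves.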